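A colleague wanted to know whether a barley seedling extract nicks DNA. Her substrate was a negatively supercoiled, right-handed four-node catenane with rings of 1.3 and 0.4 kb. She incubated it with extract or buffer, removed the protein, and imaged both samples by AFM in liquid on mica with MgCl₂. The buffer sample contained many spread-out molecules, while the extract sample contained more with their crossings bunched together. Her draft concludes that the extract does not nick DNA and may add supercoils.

The images do not support that conclusion, because nicking could produce this very change. Small supercoiled DNA loses most of its plectonemic crossings on Mg²⁺ mica, where the linking deficit can pass from writhe into twist. Meanwhile, right-handed interlinking gives the large ring positive writhe. Once nicked, that ring readily folds into a loop encircled by the small ring, which bunches the crossings. Negative supercoiling resists the fold, so intact substrate tends to lie open.

She should first image nicked and supercoiled unlinked plasmids in the same buffer. If the supercoiled ones keep only a few self-crossings, she should expect nicking to increase catenane clustering. She should then compare her samples with a deliberately nicked catenane, counting crossing regions and their branches to assign open, taut, bow-tie, clustered or unclassified shapes. Untraceable molecules must stay in that tally, since clusters are hard to trace.

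The loop explanation is plausible but unconfirmed, and the evidence covers only this geometry with Mg²⁺. A gel separating nicked from closed forms would check the extract's activity directly.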